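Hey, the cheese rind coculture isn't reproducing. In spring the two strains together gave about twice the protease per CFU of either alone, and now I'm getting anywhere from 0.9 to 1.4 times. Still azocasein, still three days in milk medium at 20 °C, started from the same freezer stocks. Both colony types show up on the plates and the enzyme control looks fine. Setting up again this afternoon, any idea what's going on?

My best bet is that the starting ratio or the state of the precultures has shifted. Both colony types can show up even when the balance has moved a hundredfold, and that would explain the scatter too. Before setting up, compare the counts of each type from spring with your recent runs, and look at raw protease and CFU separately. That tells you whether the coculture got worse, the monocultures got better or only the counts changed.

This afternoon, use precultures of the same age as in spring if you have them, wash them and inoculate by measured OD. Set up your original ratio plus tenfold either way, at the same total density, alongside both monocultures in triplicate. Plate at time zero so you know what actually went in. If one ratio restores the effect, standardise on it.

Next I'd suspect the milk. A different lot, older powder or longer autoclaving changes the available peptides, which can affect both protease expression and how much the strains depend on each other. Run the original ratio and monocultures in a second batch, ideally the spring lot. Match the spring vessels, fill volume, closures and shaking too, and put a logger in the incubator, since 20 °C is hard to hold without cooling.

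The peak may also have moved, so sample on days two, three and four, and record pH. If the twofold difference appears earlier or later, compare by growth stage from now on. Disperse samples thoroughly in 2% trisodium citrate before plating, because curd and clumps can easily produce a twofold CFU error. Steady raw activity with jumping counts would point to that. If the count differences are real, protease may be levelling off with density, which makes a thinner culture look better per CFU without any stimulation. Check that by growing each strain alone to a range of day-three densities and plotting raw activity against CFU.

Freeze the cleared supernatants and assay them together with one azocasein batch. If nothing brings the effect back, restreak from backup stocks and test several independent precultures, as repeatedly thawed vials can change. If those also give about 1.2 times, the spring result probably depended on conditions particular to those runs.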